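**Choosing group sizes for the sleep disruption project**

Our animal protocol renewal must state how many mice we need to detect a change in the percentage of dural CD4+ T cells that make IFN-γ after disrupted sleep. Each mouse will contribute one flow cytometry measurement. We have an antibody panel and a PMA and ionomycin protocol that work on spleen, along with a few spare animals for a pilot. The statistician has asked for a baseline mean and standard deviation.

The usual pilot would digest each dura and stimulate the suspension, but this reportedly leaves substantially fewer cells alive. Low counts inflate the standard deviation, and therefore the number of mice requested.

1. **Stimulate the dura whole, before digestion, to preserve viability.** Allow 4 hours at 37°C and 5% CO₂ in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A.
2. **Release the cells afterwards for staining.** Use 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Filter, wash, and stain for viability and surface markers before fixing, permeabilizing and staining IFN-γ.
3. **Include a few matched duras digested first.** The advantage is one laboratory's unquantified observation, so check viability, live CD4+ counts and cytokine signal yourself.
4. **Estimate counting noise, because it contributes to the spread.** For a positive fraction p among n cells, the standard error is √(p(1−p)/n).
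5. **Send the statistician values from the workflow you adopt.** Group sizes only apply to the procedure that generated them.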